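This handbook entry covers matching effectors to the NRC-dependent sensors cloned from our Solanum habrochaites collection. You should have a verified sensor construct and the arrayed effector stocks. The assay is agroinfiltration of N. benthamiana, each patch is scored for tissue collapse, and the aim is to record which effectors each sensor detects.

A patch collapses when the sensor activates an NRC helper. Effector recognition can cause this, but so can a mismatch between an imported sensor and N. benthamiana's helpers. Both look alike, and the mismatch can persist under a weaker promoter.

1. Deliver the sensor alone to wild type and nrc2/3/4. Collapse in wild type only implicates native helpers. Quiet, functional sensors can stay in wild type.
2. Move mismatched sensors to the knockout, because an added helper cannot remove the native ones.
3. Test 35S-driven S. habrochaites NRCs with and without the sensor, taking NRC2 first for NRC2-dependent sensors. Keep a silent one, since shared origin does not guarantee silence.
4. Verify it with an established compatible sensor and effector, because a broken helper is also silent.
5. Co-deliver sensor, helper and each effector, initially at OD600 0.2, and read after three days. Include the step 4 mixture and an effector-free mixture to reveal assay failure and background.
6. Recheck hits using an unrelated sensor with that helper, to exclude death that does not need your sensor.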